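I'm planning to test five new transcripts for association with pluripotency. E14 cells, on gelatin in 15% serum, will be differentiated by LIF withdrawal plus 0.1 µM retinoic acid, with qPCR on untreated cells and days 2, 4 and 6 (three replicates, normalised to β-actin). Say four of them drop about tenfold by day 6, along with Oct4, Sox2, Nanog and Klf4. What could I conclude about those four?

Let's start with what this protocol relies on: mouse embryonic stem cells that need LIF to self-renew and differentiate in retinoic acid. E14 cells in serum are exactly that material, and growing them on gelatin means we have no feeder RNA diluting the signal. The four falling markers confirm that they left pluripotency.

Could our transcripts simply be responding to retinoic acid? It does regulate genes directly, but that is also part of how it dismantles the pluripotency network. To mislead us, it would have to repress them tenfold while other routes of differentiation left them high. That is possible for an individual gene, but an unlikely explanation for four that track the markers. Embryoid bodies without retinoic acid would extend the finding to another route.

We also rely on β-actin staying steady. It may shift roughly twofold as cells change shape, which falls well short of explaining tenfold.

So we can conclude that the four transcripts are enriched in undifferentiated E14 cells and downregulated during this differentiation, making them pluripotency-associated candidates. Whether they are exclusive to pluripotent cells or help maintain that state would take expression in other cell types and knockdowns, respectively.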